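Is a lymphocyte with CD4 on it necessarily a T cell? Mouse antibody panels encourage you to think so. Yet in rat spleen most marginal zone B cells have it too, and you need a second label, such as CD3, to avoid overcounting. Exclusivity depends on which other cells are present.

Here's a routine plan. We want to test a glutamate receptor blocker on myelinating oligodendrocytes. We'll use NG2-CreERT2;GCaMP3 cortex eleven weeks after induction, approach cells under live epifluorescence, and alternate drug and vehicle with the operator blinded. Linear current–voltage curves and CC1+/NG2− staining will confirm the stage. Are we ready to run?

Look at that word "confirm". A test can't confirm one identity if another gives the same answer; it simply merges the two. Premyelinating cells share our profile just as those B cells share CD4, so we'd be attributing their pharmacology to a later stage.

And there's something the spleen can't teach you. GCaMP3 gets dimmer as oligodendrocytes mature, so the linear cells we spot will probably be mostly differentiating ones, even in adults. We need two changes before starting. Find cells with a reporter known to stay bright through maturation. Then fill each with biocytin, stain for myelin basic protein, and require its own processes to join positive sheaths.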